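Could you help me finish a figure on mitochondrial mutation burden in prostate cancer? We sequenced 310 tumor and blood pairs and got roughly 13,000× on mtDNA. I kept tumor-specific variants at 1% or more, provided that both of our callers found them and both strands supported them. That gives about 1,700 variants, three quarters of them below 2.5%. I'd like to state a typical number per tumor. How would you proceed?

Systematic sequencing errors do not average away with depth. They can also satisfy two callers, show on both strands and narrowly miss detection in blood, so your cluster below 2.5% may be inflating the total severalfold.

Draft the figure using variants above 5%. Next, compare their strand-specific substitution profile with the profiles at 1–2%, 2–3% and 3–5%. Look especially for T>G becoming more common and the strand bias flattening. Relax the cutoff only through slices that all match. Describe any others as unresolved in the legend, since some of those variants may be real.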